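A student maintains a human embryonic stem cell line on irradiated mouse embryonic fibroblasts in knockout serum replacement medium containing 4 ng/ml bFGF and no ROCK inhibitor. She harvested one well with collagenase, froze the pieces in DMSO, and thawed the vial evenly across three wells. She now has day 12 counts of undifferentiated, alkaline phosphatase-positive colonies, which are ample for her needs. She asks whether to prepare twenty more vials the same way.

A post-thaw colony count reflects both how many cells or clumps were frozen and how likely each was to grow, and that likelihood depends on the culture system.

**Question 1. When can preserving clumps cost colonies?**

It can do so on inactivated human mesenchymal feeders, in cultures adapted to growth without added bFGF. Limited evidence favors Accutase single cells there, perhaps because their numbers outweigh their poor individual survival. Added bFGF suppresses their recovery on those feeders.

**Question 2. Does that apply to this student?**

No, because her feeders come from mice. The mesenchymal feeder exception gives her no reason to abandon clumps, which protect against the poor survival of isolated cells without ROCK inhibitor. Her cultures also need bFGF to prevent differentiation.

**Question 3. How should she proceed?**

She should freeze the twenty vials as collagenase clumps and recover them on mouse feeders with her usual bFGF. Her expected yield per vial is the mean count divided by one third. Routine marker and karyotype checks complete the bank.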